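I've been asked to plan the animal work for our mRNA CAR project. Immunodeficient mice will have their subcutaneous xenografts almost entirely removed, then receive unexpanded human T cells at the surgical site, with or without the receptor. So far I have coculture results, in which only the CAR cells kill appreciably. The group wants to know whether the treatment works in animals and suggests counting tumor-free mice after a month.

Each remission will reflect brief CAR activity plus whatever donor cells do unaided to a tiny remnant. That slower effect alone could clear 80–100% of tumors, leaving my monthly count almost no room to show benefit. I'll therefore make burden during days 2–8 primary, imaging postoperatively and every other day and comparing log bioluminescence changes against same-donor mock cells. Expanding the cells for about five days may also lower the background. The evidence is sparse, so I'll pilot our donor and dosing to see when control regression starts before fixing that window.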